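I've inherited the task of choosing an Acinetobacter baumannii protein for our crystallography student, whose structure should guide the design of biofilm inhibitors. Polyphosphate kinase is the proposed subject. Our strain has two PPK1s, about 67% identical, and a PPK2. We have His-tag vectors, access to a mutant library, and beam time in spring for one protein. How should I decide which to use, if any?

I'm being asked to choose a representative from several enzymes with a common product. It's tempting to take the busiest and validate it by knocking it out. But output and control of a phenotype are separate properties, and measuring the first can't assign the second.

Here activity would steer me to PPK1B. If its mutant lost polyphosphate and kept its biofilm, I might cancel the whole project. If I skipped the biofilm test, the student might solve the less useful structure.

That knockout couldn't rule out PPK1. The weaker enzyme, PPK1A, can be the one biofilm needs, even though removing it hardly shifts total polyphosphate. I couldn't have deduced that, and the mechanism is unknown. Other labs have had mixed results, so I need evidence from our strain before ordering primers.

I'll confirm the list of copies by protein similarity and retrieve a mutant of each. Using translucent cells with the same passage history, I'll score biofilm and polyphosphate independently. If all the singles form normal biofilm, I'll test combinations before giving up. Otherwise the student gets the isoform whose loss reduces biofilm and whose restoration rescues it, however unremarkable its mutant's polyphosphate level.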